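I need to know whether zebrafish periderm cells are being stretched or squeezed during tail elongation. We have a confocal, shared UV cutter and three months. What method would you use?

I would use the UV cutter to measure tension, paired with confocal time lapse to measure deformation. You need both, because an elongated cell could be pulled along its length, squeezed from the sides or actively changing shape.

Start with a periderm reporter such as krt4-driven membrane GFP, or inject 50 to 100 pg of membrane GFP mRNA. Image every two to three minutes at 28.5°C, in tricaine, with agarose cleared from the tail so it can extend. Track cell area, length and width.

Then make cuts about 20 to 30 µm long, parallel or perpendicular to the body axis, recording at least two frames per second. Recoil reports tension perpendicular to the cut. Use one cut per embryo, aiming for 10 to 15 embryos per orientation at a matched stage and position. Measure the first few seconds, before wound contraction starts.

Rapid opening normally means tension. Absent recoil does not establish compression, although reproducible immediate inward movement with shrinking cells supports it. If most cuts move inward but a few open, add histone-RFP and compare cuts over and away from nuclei. Hitting a nucleus may mimic tension in thin, overlapping epithelia such as fly amnioserosa, though this is uncertain in periderm. If line cuts damage deeper tissue, use single junction cuts, which give a more local answer. If cutter time falls through, infer relative tensions from junction angles, remembering that this cannot establish compression.

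Allow three weeks for piloting, six for collection and three for analysis. Staggering clutches between 25 and 28.5°C helps you hit your booked slots.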